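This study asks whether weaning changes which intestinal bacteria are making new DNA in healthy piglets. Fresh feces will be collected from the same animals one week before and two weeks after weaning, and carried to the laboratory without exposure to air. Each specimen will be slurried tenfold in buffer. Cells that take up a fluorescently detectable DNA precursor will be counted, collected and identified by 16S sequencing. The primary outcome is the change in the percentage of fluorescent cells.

The usual approach would label cells in their own diluted fecal liquid to imitate the gut, but that liquid can yield almost no signal. Two readings at background would then be mistaken for no effect of weaning.

Our default medium will therefore be fecal supernatant mixed 1:1 with reduced brain heart infusion containing hemin. Because support for this ratio comes only from mice, pilot specimens from both ages will be incubated in 0, 25, 50, 75 and 100% broth. We will adopt the lowest proportion that labels comparably to pure broth at both ages.

Washed cells will receive 20 µM EdU anaerobically for three hours at 37°C. The outcome will be positives divided by DNA-stained cells, less the corresponding fraction in a clicked no-EdU control. Labeling confined to the pure-broth control will be treated as a medium failure.

Sorted taxa will be compared with the whole incubated community, since incubation itself alters composition. Findings will be reported as replication potential in the selected medium. Unlabeled taxa will not be assumed dormant.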